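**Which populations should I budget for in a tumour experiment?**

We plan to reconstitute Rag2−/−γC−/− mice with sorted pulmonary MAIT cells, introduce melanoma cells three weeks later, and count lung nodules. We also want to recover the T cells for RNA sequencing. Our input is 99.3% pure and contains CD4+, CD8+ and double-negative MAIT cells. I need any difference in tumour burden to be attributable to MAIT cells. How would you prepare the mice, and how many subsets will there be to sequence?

**Best answer:** Budget for all three, even though the preparation involves depleting antibodies against CD4 and CD8.

You need those antibodies because your small impurity can grow to around a tenth of the T cells in a fortnight. Inject 10^5 sorted cells intravenously, then give each antibody at 0.1 mg intraperitoneally on day 2, repeating once on day 5 or 6. Your tumour date allows the required two weeks for stabilisation. Do not continue dosing during tumour growth without revalidating.

It is tempting to predict that only double-negative cells will remain. In fact, this short course eliminates detectable conventional T cells while leaving the eventual MAIT frequency and subset balance largely intact. You therefore could not credit a tumour effect to double-negative cells on the strength of this treatment.

The reason is unknown, and small shifts have not been excluded. Before ordering libraries, compare MAIT counts, subsets and tetramer-negative T cells in treated and untreated recipients, checking for antibody masking if a coreceptor stain is blank. Tumour burden also needs a control group given antibody without MAIT cells.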